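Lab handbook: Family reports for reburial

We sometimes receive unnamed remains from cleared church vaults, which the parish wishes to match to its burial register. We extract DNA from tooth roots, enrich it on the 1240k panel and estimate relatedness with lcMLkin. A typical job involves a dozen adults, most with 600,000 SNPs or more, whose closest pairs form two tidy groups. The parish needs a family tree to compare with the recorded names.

Some of these adults, such as a man and woman with matching mitochondrial haplotypes, could equally be brother and sister or son and mother. lcMLkin separates these by k0, the genome fraction with no allele identical by descent, but can overestimate it enough to group a parent and child with siblings, even at this coverage. How often is unknown, so check every first-degree pair before matching names.

1. When both people exceed about 500,000 SNPs, impute each separately with GLIMPSE and run ancIBD, which locates shared segments.

2. For all pairs, plot the count of segments over 12 cM against their total length. A child inherits one of each autosome from a parent, so a few very long segments cover almost everything. Siblings share about three quarters, in more fragments.

3. Plot pseudo-haploid mismatches divided by overlapping SNPs in 1 Mb windows, because this check is independent of imputation. Call the average for unrelated pairs b. Widen the windows until sqrt(p(1−p)/n), for rate p and n SNPs, is well below 0.25b, the gap between sharing levels.

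4. Read each chromosome beside secure examples of both relationships at similar coverage. Both average 0.75b, so only the pattern helps. Parent and child remain there, while siblings also have long stretches at 0.5b and b.

5. Let two agreeing checks overrule k0, since scattered errors are unlikely to imitate long stretches. With conflicting or sparse data, report "first degree, type unresolved".

6. Give siblings one generation and parent and child two. The child is the one related to both parental families. Death before puberty excludes parenthood, but adult ages do not show who was born first, so direction may remain open.

7. Test the tree against everyone's sharing, and inspect runs of homozygosity, because close inbreeding alters these expectations.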